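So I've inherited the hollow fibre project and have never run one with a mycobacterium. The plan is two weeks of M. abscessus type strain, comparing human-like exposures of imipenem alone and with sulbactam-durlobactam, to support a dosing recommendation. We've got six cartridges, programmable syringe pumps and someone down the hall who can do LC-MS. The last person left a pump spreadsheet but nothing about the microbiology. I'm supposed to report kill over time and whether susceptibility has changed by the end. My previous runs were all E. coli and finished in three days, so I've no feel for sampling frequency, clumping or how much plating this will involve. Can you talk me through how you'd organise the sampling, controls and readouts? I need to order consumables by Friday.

I'd run two cartridges each of untreated control, imipenem and the full combination, then repeat independently before recommending a dose. Do a short drug-only run first to confirm exposures and check binding, and recheck the spreadsheet, since imipenem's half-life is about one hour and durlobactam's two to three.

Use 7H9 with OADC or cation-adjusted Mueller-Hinton broth, matching your broth MIC medium, at 37 °C. Load about a million CFU/mL of log-phase culture, dispersed with glass beads and allowed to settle. Avoid Tween in the system, because it can alter susceptibility. Mix the cartridge vigorously between two syringes before every sample, and watch for biomass on the fibres, which can masquerade as kill.

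Take 0.5 to 1 mL on days 0, 1, 2, 3, 5, 7, 10 and 14, always before dosing. Wash out the drug, disperse and plate three dilutions in duplicate on 7H10 with OADC. Count at five days, recheck at seven to ten, and check for contamination on blood agar. Report each cartridge's log CFU/mL with the detection limit.

On days 0, 7 and 14, also plate on fresh agar containing imipenem, durlobactam or both at four times their agar MICs. Imipenem decays in plates, so confirm colonies by retesting. Compare baseline, final and untreated populations in broth and on agar, and freeze every sample before subculture. Judge durlobactam by 7H10 agar dilution (1 to 128 mg/L, read at five days), because acquired resistance, especially from PonA1 loss, can be high on agar yet barely shift the broth MIC. Treat a repeatable fourfold rise as reduced susceptibility, and test the combination separately, since the effect on it is unknown.

Imipenem instability is the main trap. Keep syringes cold and change them as often as your measured stability requires. Collect about six PK samples across a dosing interval on days 1 and 13, with peaks and troughs midway, including some from the bacterial compartment. Agree a stabilising buffer with your LC-MS colleague and freeze immediately at minus 80 °C.

For Friday, allow about 600 plates, 300 cryovials, 300 syringes, 48-well plates for agar MICs, and spare tubing and filters. Medium is the big order: a 300 mL system with a one-hour half-life uses 5 litres daily, or 420 litres for six cartridges. That favours Mueller-Hinton on cost and the smallest workable reservoir.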